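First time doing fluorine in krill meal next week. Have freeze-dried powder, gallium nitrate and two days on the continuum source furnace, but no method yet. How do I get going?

Start with a slurry and measure total fluorine as GaF, which avoids digestion losses. Krill meal often contains around 1000 to 2000 mg/kg, mostly in the shell, so grind it finely for representative sampling.

Weigh 20 mg into 50 mL of water with 0.05% Triton X-100, sonicate for 15 minutes and dilute tenfold while mixing. Expect roughly 40 to 80 µg/L, and dilute less if your gallium gives a high fluorine blank. Use plasticware, remix before each injection and avoid HCl, since chloride suppresses the signal.

At 211.248 nm, inject 10 µL of sample with 10 µL of 10 g/L gallium into a zirconium-coated tube. Dry at 80 to 120 °C, then try 550 °C for pyrolysis, 1300 °C for molecule formation and 2450 °C for cleaning. Go only as hot as efficient GaF formation needs, since extra heat increases calcium and phosphate interference. Slurries may need a different temperature, so scan yours from 1000 to 1600 °C. Calibrate from 0 to 150 µg/L.

Spend day one on coating, blanks, temperature optimisation and comparing aqueous and standard addition slopes. Use additions if they differ by over 10%. On day two, run triplicate weighings, spikes and a reference material. If slurries scatter badly, grind further or fall back on sodium hydroxide fusion and a fluoride electrode.

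This week, get zirconium solution, a fluoride standard and a biological reference material with a fluorine value, and finish the grinding.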